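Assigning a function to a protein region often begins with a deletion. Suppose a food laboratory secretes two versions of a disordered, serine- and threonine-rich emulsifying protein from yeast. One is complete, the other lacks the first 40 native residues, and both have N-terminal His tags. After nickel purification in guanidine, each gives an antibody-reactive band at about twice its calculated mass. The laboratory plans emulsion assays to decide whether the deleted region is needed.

The assay can answer that question only if the supposedly complete protein still contains the region. Host proteases may already have removed it, leaving two preparations of much the same fragment. Equal activity would then say nothing about the deletion.

The existing data cannot exclude this. O-mannosylation can slow a fragment until it runs far above the intact chain's calculated mass. Fragments without tags can also copurify in guanidine, probably through native histidine clusters. Evidence for this behavior is narrow, and there is no general factor for correcting gel masses, so examine each preparation directly.

First, map exposed lysines and arginines, likely glycosylated stretches and histidine clusters, counting even three alternating histidines. If one cut separates the tag from the latter two features, a tagless glycosylated fragment is a leading candidate.

Second, compare anti-tag and anti-target blots, preferably with constructs tagged at opposite ends. A band showing only the C-terminal tag suggests N-terminal loss. Search stained gels for small fragments that blot poorly.

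Third, and most important, Edman sequence every major band, including the highest, allowing for mixed starts. Multiply the number of residues from the start to the construct's end by 110 Da for an approximate upper limit on polypeptide mass. Peptide mass spectrometry with a nonspecific cleavage search confirms identity, but leader peptides may come from minor species.

Fourth, apply periodic acid–Schiff staining and broad-specificity α-mannosidase, with an enzyme-only lane. Without N-glycosylation sites, staining and a downshift support O-mannosylation. Incomplete digestion and contaminating proteases make the product unreliable for judging length.

Fifth, repurify with protease inhibitors. An unchanged pattern points to earlier cleavage. If you switch to a protease knockout, sequence again, since another enzyme may cut nearby.

Interpret the emulsion assays once the assignments explain the starts, blots, resin binding and small fragments, and both ends of each protein are accounted for.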